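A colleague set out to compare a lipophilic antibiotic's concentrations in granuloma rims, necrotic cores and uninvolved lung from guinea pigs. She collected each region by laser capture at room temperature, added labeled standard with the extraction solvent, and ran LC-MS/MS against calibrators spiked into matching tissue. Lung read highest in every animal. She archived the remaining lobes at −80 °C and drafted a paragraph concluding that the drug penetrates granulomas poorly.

Her samples sat on the microscope stage, but her standards never did. The assay therefore cannot see drug lost during dissection, and spiking does not test the release of tissue-bound drug. If granulomas yield a smaller share than lung, their order can flip in every animal alike.

She should hand-dissect lung and well-trimmed cellular granulomas from the archived lobes, assay their homogenates, and check bench stability in both matrices. Each tissue then gets its own recovery factor, f, calculated as the geometric mean of laser-capture concentration divided by the same animal's homogenate concentration. The ratio to report is raw rim-to-lung ratio × f(lung) / f(granuloma), with an interval reflecting both factors.

Cores can borrow the granuloma factor as a declared assumption, provided she tries other plausible values. She should plot both preparations before and after correction, mark scaled values, and acknowledge that whole granulomas only approximate rims. Little is known about how these losses vary between drugs, so hers must be measured. For now, her paragraph can say only that the antibiotic reaches all three regions.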